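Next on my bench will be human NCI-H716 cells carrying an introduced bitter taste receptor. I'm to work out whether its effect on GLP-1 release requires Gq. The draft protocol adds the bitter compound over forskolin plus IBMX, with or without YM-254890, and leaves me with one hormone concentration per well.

First I must test YM against the stimulus alone, including in cells without the introduced receptor. In GLUTag cells it suppresses forskolin/IBMX-evoked release by itself, even at 100 nM, which can mimic receptor blockade. Whether my line shares this is unknown.

If it does, I'll try the phorbol ester PMA at 300 nM, which escapes suppression in GLUTag. PMA can weaken receptor effects and might bypass Gq through protein kinase C. I'll commit to whichever stimulus both withstands YM and still shows my receptor's effect.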